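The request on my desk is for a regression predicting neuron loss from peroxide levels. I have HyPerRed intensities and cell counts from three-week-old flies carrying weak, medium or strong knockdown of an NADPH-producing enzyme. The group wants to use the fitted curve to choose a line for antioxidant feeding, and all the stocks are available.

Brightness reflects peroxide only while the sensor works, and weeks of redox disruption can darken it more than age alone. That could reverse my slope and select the wrong line. Support for this effect is slim, so I need our own checks before fitting. I'll request sensorless backgrounds and peroxide challenges for every line at three weeks. If any fails, I'll mark its dark samples unmeasurable and seek an earlier age where all respond. For the late predictor, I'll use 4-hydroxynonenal staining divided by N-cadherin, labelled as lipid damage.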